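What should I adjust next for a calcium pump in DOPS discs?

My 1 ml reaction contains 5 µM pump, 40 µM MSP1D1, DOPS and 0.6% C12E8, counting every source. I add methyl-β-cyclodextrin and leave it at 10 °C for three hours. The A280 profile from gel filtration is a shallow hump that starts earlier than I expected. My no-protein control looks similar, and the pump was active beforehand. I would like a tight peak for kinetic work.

Discs made with cyclodextrin depend on assembly temperature even when the lipid is well above its phase transition. Cool reactions give smaller, wider peaks that elute early, which fits both your sample and your control. The probable reason is that detergent is trapped quickly while lipid exchange is sluggish. Change the temperature first, since extra hours are unlikely to compensate.

1. Work out the cyclodextrin dose. For C12E8, millimolar concentration is 18.6 times the percentage, so your tube holds 11.2 µmol. Check that your 0.6% allows for micelles retained during concentration.
2. Make the mixture without glycerol. At this detergent level, raise MSP1D1 toward 80 µM, or sixteen per pump. This helps yield more than additional cyclodextrin does, although it also makes more empty discs.
3. Try several DOPS amounts, including zero, in 100 µl portions, because copurified lipid may suffice. Recalculate the detergent for each.
4. Bring each mixture to 30 °C for 5 minutes before adding any cyclodextrin.
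5. Deliver one mole per mole of detergent as a single addition, mixing at once. For 11.2 µmol, that is 112 µl of a 100 mM stock. Going higher risks stripping lipid.
6. Leave small portions at 30 °C for 10 minutes and the full millilitre for 15. Heating to 40 °C gains little and may denature the pump.
7. Only now cool the sample. Clear it for 20 minutes at 100,000 × g and 4 °C, and gel-filter it cold in detergent-free buffer.

Judge height and width by A280, because scaffold fluorescence changes with temperature and detergent. Confirm on a gel that pump and scaffold emerge together before the empty discs.

The improvement is known for empty discs, so keep a 10 °C aliquot to see how much your loaded ones benefit. Before doing kinetics, resolubilise a little product with detergent and substrate and verify that turnover per pump matches the original preparation.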